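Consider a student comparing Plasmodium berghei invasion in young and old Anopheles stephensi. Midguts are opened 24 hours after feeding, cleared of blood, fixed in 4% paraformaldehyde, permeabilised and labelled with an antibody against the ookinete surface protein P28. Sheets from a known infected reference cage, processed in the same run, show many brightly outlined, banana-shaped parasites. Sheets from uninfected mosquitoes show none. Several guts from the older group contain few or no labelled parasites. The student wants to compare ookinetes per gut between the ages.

A low antibody count is misleading when the preparation prevents binding. This apparently happens with the anti-Pfs25 clone 32F71 on paraformaldehyde-fixed P. falciparum ookinetes, and uninfected controls cannot expose it. Here, however, known infected sheets went through the same fixation and stained brightly. This antibody recognises fixed parasites, so the standard sheet method is appropriate and there is no reason to switch to unfixed guts or serial sections.

Code the slides so that the observer does not know the age group. Scan each whole sheet with the same settings, focusing through its full depth, and count every labelled ookinete once. If position matters, use a confocal stack with an epithelial counterstain to distinguish luminal, intracellular and basal parasites. Exclude incomplete sheets by a rule set beforehand, and retain intact guts with no parasites as zeros.

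Report both the proportion of positive guts and the counts per gut, and compare the ages across independent feeds. The sparse sheets can be read as guts with few ookinetes at the wall at that time.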